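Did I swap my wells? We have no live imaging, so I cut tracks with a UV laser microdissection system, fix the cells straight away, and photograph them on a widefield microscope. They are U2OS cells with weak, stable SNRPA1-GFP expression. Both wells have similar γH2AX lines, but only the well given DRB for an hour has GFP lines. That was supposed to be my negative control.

Your labels may well be right. Weakly expressed SNRPA1 is probably mostly committed to splicing, with little left to visit lesions. Stopping transcription can liberate it, which makes DRB an unreliable negative control.

Repeat with vehicle, 50 μM DRB and, separately, 100 nM spliceostatin A for an hour, plus untreated cells expressing more protein. Keep fixation equally prompt. Lines in everything except the vehicle well would suggest that free protein is limiting. That remains an inference, so borrow a confocal if possible and check whether the drugs hasten recovery after bleaching.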